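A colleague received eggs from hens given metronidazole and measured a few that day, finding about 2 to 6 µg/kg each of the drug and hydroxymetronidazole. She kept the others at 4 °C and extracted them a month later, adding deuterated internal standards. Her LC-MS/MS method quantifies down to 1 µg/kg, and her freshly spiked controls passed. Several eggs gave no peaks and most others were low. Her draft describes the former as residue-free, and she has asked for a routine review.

The draft risks clearing eggs that contained residues when they arrived. A month of refrigeration can leave these compounds reading several times too low, with weak samples turning negative. Her quality checks could not reveal this, because both the spikes and the internal standards entered after storage. She should withdraw "residue-free" and proceed as follows.

1. Fix the storage first. Any remaining egg should be homogenised and frozen at −20 °C in single-use aliquots now, although that saves only what is left. Establishing original levels requires new eggs, homogenised, sampled for assay and frozen on the day of receipt. Both compounds then stay stable for a month.

2. Estimate what the old eggs contain. The one-month planning fractions are 0.40 for metronidazole and 0.25 for hydroxymetronidazole, giving 0.8 to 2.4 and 0.5 to 1.5 µg/kg. Raising the fractions to the number of months gives a crude figure for other delays, on the unconfirmed assumption of first-order decay.

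3. Match the preparation to those estimates. Both ranges straddle her limit of 1 µg/kg, leaving no allowance for variation between eggs. Reanalysis needs greater sensitivity, for example through solid-phase extraction with concentration. Prompt freezing would probably have spared her that work.

4. Bracket the depleted and starting levels with matrix-matched standards, perhaps from 0.2 to 8 µg/kg, once that range is validated.

5. Measure retention directly. With the next delivery from dosed birds, she should test replicate stored aliquots against fresh standards, soon enough to change methods, and divide by the same homogenate's initial result. Spiked blank egg might not behave the same way. Longer freezing or repeated thawing would need separate checks.

6. Report the present values unadjusted, each marked as obtained after one month at 4 °C. The planning fractions come from sparse evidence and may vary with concentration or between intact and blended eggs, so they cannot reconstruct the original concentrations.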